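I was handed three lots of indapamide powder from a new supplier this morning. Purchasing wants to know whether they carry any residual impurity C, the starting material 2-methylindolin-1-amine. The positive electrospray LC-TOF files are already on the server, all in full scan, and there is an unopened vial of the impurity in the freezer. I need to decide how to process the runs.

Most people would pull out [M+H]⁺ at 149.1073 and trust a flat line. I could pass a contaminated lot that way, since this readily oxidised amine may register largely as [M+H−2H]⁺. I'll search 147.0917 ±0.003 first and count any 149.1073 as a bonus. Support for that order is thin, so I'll open the vial and test it with a fresh spike. That also gives me the retention time, which I need because the degradant 2-methylindol-1-amine protonates to exactly the same formula as my search ion.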